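A hasty reader, seeing HeLa cells survive stimulation of the RNA sensor in their internal vesicles, would decide that it has no role in killing them. Yet its signal turns lethal once another sensor stops the production of a protective protein. Failure to act alone does not exclude an important role in combination.

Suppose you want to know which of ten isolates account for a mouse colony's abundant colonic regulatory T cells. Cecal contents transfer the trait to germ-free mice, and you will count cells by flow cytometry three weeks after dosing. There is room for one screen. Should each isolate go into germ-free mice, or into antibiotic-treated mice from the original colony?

The first option asks every candidate to perform unassisted, and so overlooks those that cooperate. Read the isolate as the vesicle sensor and its fellow residents as the second signal. Those residents travel with cecal contents, but are absent from germ-free mice and perhaps from other vendors' stock. Partner dependence is unproven, but a real driver can be missed in either host. As we cannot specify which helpers to supply, we screen in the original colony.

1. Pilot vancomycin at 0.25 g/L in water for two weeks. Sequence feces to confirm that candidates decline and some community remains.
2. Check that the trait is abolished and stays so throughout the assay.
3. Withdraw the drug and gavage one isolate per group daily for eight days.
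4. Compare with untreated and antibiotic-only colony mates given saline.
5. Retain isolates that restore the trait, even if they later fail in germ-free mice.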